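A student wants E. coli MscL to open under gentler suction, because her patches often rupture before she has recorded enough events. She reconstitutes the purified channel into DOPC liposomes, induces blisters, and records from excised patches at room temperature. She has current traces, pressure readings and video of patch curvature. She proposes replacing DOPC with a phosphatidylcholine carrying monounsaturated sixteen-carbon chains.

Question 1. When can bilayer thickness be a misleading guide to MscL conformation?

It can mislead in nanodiscs. There, long DSPC assembled far below its melting temperature favors expansion, while thinner lipids leave the channel closed. One unproven explanation is that a scaffold fixes the area and a shortage of lipid creates tension.

Question 2. Does that concern affect her proposal?

It does not, because her channels are in liposome patches. These are continuous bilayers with no scaffold belt, and she supplies tension through the pipette. Ordinary hydrophobic matching applies, so a thinner fluid membrane lowers the cost of reaching the flattened open state. DSPC would give her a stiff gel at room temperature.

Question 3. How should she proceed?

She should use the shorter lipid as planned, keeping the protein-to-lipid ratio and buffers unchanged. She can calculate tension as T = pr/2, where p is the pressure difference and r is the patch's radius of curvature. Plotting open probability against tension should give a lower midpoint than in DOPC, although suction will still be needed.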